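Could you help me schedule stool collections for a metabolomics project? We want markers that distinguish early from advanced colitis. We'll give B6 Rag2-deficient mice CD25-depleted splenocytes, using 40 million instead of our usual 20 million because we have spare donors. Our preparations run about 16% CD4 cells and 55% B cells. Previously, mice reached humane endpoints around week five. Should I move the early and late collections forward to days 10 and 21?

Fix the dose before moving the dates, because at 40 million you may be collecting stool from mice that never develop colitis. Regulatory T cells (Tregs) are rebuilt after transfer, partly from conventional T cells. This can prevent disease when a large conventional CD4 pool arrives with B cells and residual CD25−Foxp3+ cells, even though your proportions haven't changed.

1. Stain the depleted cells for CD4, CD25, Foxp3 and CD19, and multiply each fraction by the viable total. Your proposal gives about 6.4 million CD4 cells and 22 million B cells. Roughly 6 million and 10 million can protect, provided about 1% of the CD4 cells are CD25−Foxp3+.

2. Return to 20 million, or about 3.2 million CD4 cells. This matters most, and it lets you schedule from your existing time course. Collect at baseline and weekly.

3. If you need more T cells, deplete B cells or purify CD4 cells. Removing residual Foxp3+ cells with a reporter also works, but mice may die before four weeks.

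4. Pilot any changed inoculum beside your usual one. Take colons around day 28, since protected mice may never reach an endpoint.

5. Measure Foxp3+ cells among blood CD4 cells on days 14 and 28. Groups may separate at the first bleed. By the second, roughly 3–4% suggests disease and 8–9% suggests protection, although these aren't validated cutoffs.

6. Use histology to confirm disease status before labeling samples. Mice can gain weight and have plentiful total Tregs yet have severe colitis. Congenic markers let you track converted Tregs, which may be scarce in such animals.

The evidence is thin, intermediate doses are unmapped, and your microbiota or depletion efficiency could shift the threshold. I wouldn't compromise on 30 million without that pilot.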